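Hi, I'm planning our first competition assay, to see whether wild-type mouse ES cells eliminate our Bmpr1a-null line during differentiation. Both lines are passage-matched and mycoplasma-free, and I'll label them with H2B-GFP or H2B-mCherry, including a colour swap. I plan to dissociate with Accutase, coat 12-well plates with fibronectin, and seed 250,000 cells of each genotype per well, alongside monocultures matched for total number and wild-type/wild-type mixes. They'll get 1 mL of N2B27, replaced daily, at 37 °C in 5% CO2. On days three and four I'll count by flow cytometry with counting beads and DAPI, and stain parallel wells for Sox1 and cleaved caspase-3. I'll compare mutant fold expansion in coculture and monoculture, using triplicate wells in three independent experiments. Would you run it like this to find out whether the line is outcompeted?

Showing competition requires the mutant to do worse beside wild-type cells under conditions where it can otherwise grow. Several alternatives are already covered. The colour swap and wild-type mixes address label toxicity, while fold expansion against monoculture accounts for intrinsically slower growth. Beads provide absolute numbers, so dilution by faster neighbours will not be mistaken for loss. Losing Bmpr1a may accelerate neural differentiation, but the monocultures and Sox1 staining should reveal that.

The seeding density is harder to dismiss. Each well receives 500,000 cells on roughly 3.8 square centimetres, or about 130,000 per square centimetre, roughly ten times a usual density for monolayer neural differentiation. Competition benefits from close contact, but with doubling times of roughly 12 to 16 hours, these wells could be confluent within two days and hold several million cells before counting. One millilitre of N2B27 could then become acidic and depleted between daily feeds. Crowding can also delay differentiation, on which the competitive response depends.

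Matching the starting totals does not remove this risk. The question is whether a loser would still be eliminated in such a full well. General principles leave that open, and the answer rests on a small amount of experimental data from this system: despite the extra contact, crowding tends to protect defective ES cells, and elimination is stronger at low density. The likely reason is that dense cultures use up proline, leaving a protective stress response switched on. At 500,000 cells per well, the line could falsely appear to escape competition. Not every lab finds the same, so the effect should be checked locally.

The one change needed is to set a much lower density by its effect on elimination. First, seed equal mixtures at 40,000, 80,000 and 160,000 total cells per well, with 500,000 for comparison and monocultures matched to each. The 80,000 wells, about 20,000 per square centimetre, are the expected working condition. Next, replace the 1 mL of N2B27 daily and count on days three and four. Divide final by seeded numbers to obtain fold expansion, then calculate elimination as one minus the ratio of mutant expansion in coculture to that in monoculture. Finally, run the three experiments at the density giving the strongest elimination while monocultures remain healthy and Sox1 appears, which also guards against exhausted medium and delayed differentiation.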